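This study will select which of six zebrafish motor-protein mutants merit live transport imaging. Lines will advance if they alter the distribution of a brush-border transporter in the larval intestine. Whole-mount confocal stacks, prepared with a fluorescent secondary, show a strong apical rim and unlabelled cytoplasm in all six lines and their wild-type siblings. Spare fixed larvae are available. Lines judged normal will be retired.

No line will be retired until we can detect the cytoplasmic pool in wild type. The present images cannot reveal its loss, and a partly working motor could still produce a bright rim.

We will restain with enzymatic amplification, washing between reagents. Primary incubation, postfixation and reblocking will be followed by biotinylated secondary (1:250, overnight, 4°C). Avidin and biotinylated peroxidase, premixed for 20 minutes at 1:100 each in azide-free block, will go on for 25 minutes. Fluorescent tyramide (1:50 in prewarmed amplification buffer) will develop for 20 minutes before a cold Tris-saline-Tween stop.

Because this approach has little validation across targets, a wild-type pilot will compare both stains. We will lock conditions for every line once cytoplasm clearly exceeds background without plateauing. Transporter-deficient and no-primary larvae must show much weaker signal.

A line will advance if it differs from siblings in either amplified cytoplasmic signal or conventionally stained rim signal. Amplified differences are nonlinear and will not be converted to protein amounts. If wild-type cytoplasm stays blank, apparently normal lines will remain unresolved.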